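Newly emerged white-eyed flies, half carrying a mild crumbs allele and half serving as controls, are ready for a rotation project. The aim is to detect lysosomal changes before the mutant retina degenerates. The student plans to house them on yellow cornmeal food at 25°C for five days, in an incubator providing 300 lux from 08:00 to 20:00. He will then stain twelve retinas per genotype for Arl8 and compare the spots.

**1. Which setting most needs changing, and why?**

He should raise daytime brightness to 2,100–2,500 lux at the vials. The early defect depends on light, probably through rhodopsin turnover, so 300 lux risks making the genotypes look identical. The minimum effective intensity is unknown, although a pilot at several intensities could locate it for his lamps.

**2. What protects these unpigmented eyes at that brightness?**

The 12-hour dark nights limit damage, keeping this mild mutant intact for ten days. He should still confirm rhabdomere integrity with phalloidin. Other mutants need their own pilots, since some deteriorate at 1,200–2,000 lux even with dark nights.

**3. How will he know that the exposure worked?**

After dissecting both groups around 14:00, he should find Arl8 rows near the rhabdomere bases in controls. An absence of rows with few clusters suggests too little light, whereas frequent large clusters suggest overexposure or a nighttime leak. With good controls, he can expect larger, brighter mutant spots, and that increase should vanish in siblings kept in darkness.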